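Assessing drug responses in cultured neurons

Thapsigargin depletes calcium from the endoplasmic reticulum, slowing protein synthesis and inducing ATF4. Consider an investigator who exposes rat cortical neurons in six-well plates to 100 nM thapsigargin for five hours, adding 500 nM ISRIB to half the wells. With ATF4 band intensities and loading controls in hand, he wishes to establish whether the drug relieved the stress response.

ATF4 alone cannot settle the matter. Under these conditions, ISRIB suppresses it in HEK293 cells and the culture's non-neuronal cells, whereas neurons retain nearly all of it while recovering some translation. The investigator should therefore also image homopropargylglycine incorporation in individual neurons. An increase over thapsigargin alone demonstrates activity even when ATF4 persists. A PERK inhibitor does suppress neuronal ATF4, so the drugs cannot stand in for each other. Because the evidence is narrow and inconsistent across laboratories, he should confirm the distinction by measuring both outputs with each drug.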